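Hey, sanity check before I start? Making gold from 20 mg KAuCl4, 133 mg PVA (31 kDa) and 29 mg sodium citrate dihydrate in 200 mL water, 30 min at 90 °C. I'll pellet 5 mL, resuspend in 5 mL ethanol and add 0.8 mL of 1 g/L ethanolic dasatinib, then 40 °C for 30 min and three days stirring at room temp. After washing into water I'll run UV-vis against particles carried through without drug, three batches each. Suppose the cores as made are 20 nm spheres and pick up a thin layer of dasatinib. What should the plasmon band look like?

Let's begin with the cores. Gold spheres of 20 nm in water give one plasmon band near 520 nm, and a PVA coat moves it a few nanometres to the red. Dasatinib absorbs in the ultraviolet, around 320 nm, so it affects that band mainly by replacing water near the surface with material of higher refractive index. A thin layer fills only part of the sensing volume, some of which PVA already occupies, so we expect a small shift.

The step to examine is the ethanol transfer, because ethanol is a poor solvent for PVA. The coat will contract, and the particles may gather loosely. To change our answer, though, the cores would have to remain within a few nanometres of each other after returning to water. We made them with roughly thirteen times as much PVA as gold by mass, so they should be well coated, and a collapsed coat stays on as a spacer that swells again in water. Lasting aggregation is therefore the less likely outcome, and reshaping 20 nm gold at 40 °C without an etchant is less likely still.

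Could the drug itself cause clumping? We have ample dasatinib to cover the gold, and its nitrogens can bind and displace citrate. That would matter for particles stabilised only by charge, but stripping off a polymer attached at many points is much harder. Our drug-free particles will reveal solvent effects, while drug-induced clumping would appear only in the loaded sample, as a shoulder around 600 to 700 nm.

So we expect a red suspension with a single band at roughly 522 to 530 nm, shifted by roughly 1 to 4 nm to the red of the drug-free control, with little broadening and no second peak. We should compare normalised spectra, since washing losses change the height. A barely detectable shift would still be consistent with loading.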